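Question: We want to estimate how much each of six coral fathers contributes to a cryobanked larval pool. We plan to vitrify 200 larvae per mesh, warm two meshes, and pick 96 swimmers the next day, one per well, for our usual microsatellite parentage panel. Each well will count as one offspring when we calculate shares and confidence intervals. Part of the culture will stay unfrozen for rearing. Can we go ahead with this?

Best answer: Your statistics treat separate objects as independent individuals. That assumption is at risk whenever an earlier step could have divided the originals, because parts of one original repeat the same information. The sample then seems larger than it really is.

In your workflow that step is vitrification and warming. Coral larvae can apparently break into several pieces, each shaped like a normal small larva and able to swim. One offspring could occupy two or three wells, making your intervals too narrow. A father whose larvae happened to break more often would also get too much credit.

Add a step before lysis destroys the evidence. Pick only forward swimmers of normal shape, and photograph each against a stage micrometer in up to 1 µl of seawater with a flat meniscus. Do the same for about 100 unfrozen siblings of matching age. Estimate volumes from fitted ellipses and compare the histograms and medians. A marked drop among the warmed swimmers suggests fragments.

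Don't rely on discarding the small ones, since normal volumes vary too much for a clean cutoff. If your panel can distinguish full siblings, count matching genotypes once. Otherwise, if sizes have shifted, report shares of swimmers and state that 96 is only the maximum number of surviving offspring sampled.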